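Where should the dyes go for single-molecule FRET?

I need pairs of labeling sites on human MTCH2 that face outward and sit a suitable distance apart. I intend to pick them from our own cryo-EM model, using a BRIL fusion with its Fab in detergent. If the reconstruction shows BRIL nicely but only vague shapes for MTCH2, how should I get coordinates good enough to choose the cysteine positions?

Best answer: You need a buildable map first. In MTCH2, even carefully designed BRIL fusions leave the target too blurred to model, whereas grafting a nanobody-binding loop from its relative UCP1 gives roughly 3–4 Å maps. Try target-masked refinement on any existing particles. If the blur remains, skip linker tuning and replace residues 203–222 with UCP1 198–218, adding L199V, A200Y and T226A. Bind NabFab-compatible nanobody pMb65, then enlarge it with NabFab and an anti-Fab nanobody. Build from that complex and choose your dye sites outside the grafted region.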